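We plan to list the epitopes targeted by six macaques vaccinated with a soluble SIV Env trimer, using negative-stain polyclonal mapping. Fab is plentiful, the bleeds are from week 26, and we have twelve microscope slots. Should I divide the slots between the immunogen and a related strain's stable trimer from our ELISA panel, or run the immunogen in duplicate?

With duplicates, your whole inventory depends on one bait. Repetition catches things missed by chance, but whatever a bait consistently underreports, probably because more abundant binders swamp it, tends to be missed again. Your macaques would look reproducibly narrower in their responses than they are.

In rabbits given HIV-1 Env, the matched trimer can miss antibodies, especially against conserved gp41 sites, that a related trimer brings out. The evidence is thin, and for SIV this is only a suspicion, but your first option checks it.

Divide the slots, provided that the second trimer is native-like and binds the sera. Make two separate complexes per macaque, starting with 15 µg trimer and 0.5–1 mg Fab overnight, and collect similar particle counts. Merge each animal's two lists, and describe the remaining sites as "not detected with these probes".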